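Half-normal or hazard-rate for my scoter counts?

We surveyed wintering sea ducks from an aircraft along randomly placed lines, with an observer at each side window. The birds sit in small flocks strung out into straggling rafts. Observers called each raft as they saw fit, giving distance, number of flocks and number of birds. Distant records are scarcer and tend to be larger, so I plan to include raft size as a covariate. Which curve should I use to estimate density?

Possibly neither. Add up the flocks, and separately the birds, in distance bands of equal width, and graph those sums before fitting anything. Do this for each winter and for all data together.

Your observers may each be reporting their own piece of a raft that straddles the track, while calling a remote raft as one. That alone yields scarcer, larger records far out. Either curve could fit nicely and then add ducks you had already counted, and a size covariate would not stop it. The sums reveal this because relabelling rafts neither creates nor removes birds.

If both sums hold level out to a distance w, treat the survey as a strip transect. Density is the number of birds within w divided by 2wL, where L is the total length flown on effort. Resample whole lines for confidence limits and to check that one enormous raft is not masking a drop. A smaller w should give a similar density.

If the sums sink as well, reduce w or model detection of individual flocks. Either way, diving birds go unseen, so report an index unless you know availability and sighting probability.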